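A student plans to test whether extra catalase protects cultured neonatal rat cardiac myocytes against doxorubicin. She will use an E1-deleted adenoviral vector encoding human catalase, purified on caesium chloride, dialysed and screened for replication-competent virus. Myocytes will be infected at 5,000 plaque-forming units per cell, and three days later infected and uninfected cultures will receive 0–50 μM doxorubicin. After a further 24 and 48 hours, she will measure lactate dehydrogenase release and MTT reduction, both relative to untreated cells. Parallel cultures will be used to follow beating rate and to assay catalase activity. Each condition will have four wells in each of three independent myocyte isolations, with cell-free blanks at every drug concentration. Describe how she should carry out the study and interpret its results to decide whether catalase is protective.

Let's write down what separates the two cultures. One has extra catalase, but it has also received 5,000 infectious units per cell, and many more physical particles. Neonatal myocytes are almost all transduced at roughly 10–100. At her dose, capsid load and residual viral gene expression are likely to injure cells over the four to five days involved. Purification and screening for replication-competent virus do not prevent that.

Would normalising cancel the injury? Against uninfected, untreated cells, vector damage looks like extra doxorubicin toxicity. Against infected, drug-free cells, we are studying stressed survivors with less MTT activity and less LDH left to release. Cell-free blanks correct neither problem, and high catalase activity only confirms expression. As planned, we would probably see impaired beating and no protection, or worse survival, even if catalase helps.

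She should first titrate from roughly 1 to 100 units per cell, choosing a dose that raises catalase while leaving beating, LDH and MTT normal through day five. She should then compare uninfected, catalase-vector and particle-matched empty-vector cultures, checking raw baselines and expressing LDH release as a fraction of total. We can call catalase protective if it shifts both doxorubicin curves to higher concentrations than the empty vector does.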